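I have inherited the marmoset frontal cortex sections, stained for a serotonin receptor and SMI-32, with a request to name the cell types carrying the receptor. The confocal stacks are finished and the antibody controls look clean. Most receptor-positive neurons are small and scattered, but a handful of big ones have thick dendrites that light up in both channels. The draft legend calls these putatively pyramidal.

I can't justify even "putatively" yet. Limited macaque evidence suggests that SMI-32 also labels large multipolar cells, probably interneurons. If marmosets have them too, they could supply my entire handful. I'll follow each shared dendrite back to its soma, looking for a pyramidal body with one dominant dendrite heading toward the pia. Then I'll pair the same receptor stain with neurogranin in neighboring sections. Pyramidal shape plus neurogranin overlap earns "pyramidal." Radiating dendrites without overlap mean probable interneurons, and disagreement stays unresolved. Meanwhile, the legend should say their type is undetermined.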